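Seeing two standard target genes uninduced, a worm geneticist might declare their regulator, DAF-16, idle. That can be wrong. A sensory mutant may need DAF-16 for its long life while mainly turning down a different set of targets. The reason is unknown, and the usual pair gives no hint of it.

A test that insists on one particular manifestation of an activity will overlook the others.

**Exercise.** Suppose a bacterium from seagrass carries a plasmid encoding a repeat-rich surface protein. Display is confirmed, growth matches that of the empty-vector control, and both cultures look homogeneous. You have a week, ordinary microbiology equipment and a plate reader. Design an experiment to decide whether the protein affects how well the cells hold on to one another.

**Solution.** The question concerns a broad property, while the familiar assays each recognise one narrow expression of it and so lean towards "no effect". Settling and crystal violet are our two target genes. One needs clumps to form in suspension, and the other needs attachment to a surface. An answer using only these could reject a protein that works at close quarters.

Such a protein can be negative in both and still delay the dispersal of packed cells. Alongside settling, therefore, do the following, treating the settings as starting points.

- Dilute late exponential cultures to OD600 0.5.
- Pellet 5 mL in identical tubes at 3,200 × g for five minutes at 4 °C.
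- Roll at 33 rpm at room temperature, with pellet intact and supernatant retained.
- Read three 100 µL samples from the top at 0, 30, 45, 60, 90 and 120 minutes.
- Resuspend completely to check that total OD matches.
- Compare areas under the curves from at least three independent experiments, taking a smaller area as greater resistance to dispersal.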